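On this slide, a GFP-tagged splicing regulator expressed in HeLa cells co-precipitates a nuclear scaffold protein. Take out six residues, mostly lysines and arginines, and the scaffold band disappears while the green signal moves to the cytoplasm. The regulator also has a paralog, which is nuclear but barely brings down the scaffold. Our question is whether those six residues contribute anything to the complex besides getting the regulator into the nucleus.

The most informative change here is a single residue. Fit the segment to the four-residue core of a classical monopartite localization signal. Importin leans on residues one, two and four, so alter three. Make it alanine in one construct, and borrow the paralog's third residue for another. Add no other signal. Check that the green stays nuclear, then precipitate both alongside the intact and deleted proteins.

If a nuclear mutant drops the scaffold, you have evidence for a function beyond import, although not for direct contact. If both hold on, the remaining basic residues might still do double duty.

You could also install the regulator's motif in place of each candidate signal in the paralog, verifying unchanged localization. Gaining the scaffold supports your reading. Failing means little, as the site may be obstructed.

Resist settling this by bolting a viral signal onto the deletion. Even far away, it can restore association and conceal a binding determinant, perhaps by imitating the missing basic patch. That mechanism is unproven, and nobody knows how common the problem is.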